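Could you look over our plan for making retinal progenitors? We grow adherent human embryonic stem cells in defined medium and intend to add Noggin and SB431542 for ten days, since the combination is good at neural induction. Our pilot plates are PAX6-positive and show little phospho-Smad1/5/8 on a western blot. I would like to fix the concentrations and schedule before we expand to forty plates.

First compare Noggin with and without SB431542, scoring both eye-field expression and later retina formation. Sustained blockade of BMP and Activin/Nodal can repress eye-field genes in cultures like yours and favor other forebrain markers. PAX6 alone cannot distinguish those fates.

Dual blockade does promote retina in Xenopus animal caps. There, truncated type II BMP receptor can suppress Smad2 at doses that only partly block BMP, and Noggin also affects both pathways. Your Noggin-only condition therefore needs checking too.

1. Set up vehicle, Noggin, SB431542 and combined wells. Include a short exposure, but don't presume it is safe, since even the first four days of SB431542 can impair eye-field expression.
2. Run twofold Noggin dilutions downward from your present concentration, ideally in three independent differentiations.
3. Prepare lysates with phosphatase inhibitors and load enough to see control phospho-Smad2, starting around 20–75 µg. Use SB431542 as the control for Smad2 inhibition, at a concentration established for your cells.
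4. Blot phospho-Smad1/5/8, phospho-Smad2, both total Smads and a loading control. Calculate remaining activity as (treated phospho-Smad/loading) ÷ (control phospho-Smad/loading), and confirm that the totals stay constant.
5. Check a transcriptional target of each pathway, such as ID1 for BMP and LEFTY1 for Activin/Nodal.
6. For the BMP-only condition, take the strongest inhibition that keeps phospho-Smad2 within control variation. Such a dose may not exist. If so, change reagents or label that condition dual inhibition.
7. Cross-check with a dorsomorphin titration, watching both pathways and survival, because high doses can lower Smad2 activity and kill cells.
8. Repeat the four conditions at your chosen doses, measuring RAX and SIX6, then VSX2-positive retinal tissue. If SB431542 changes nothing, see whether Noggin has already lowered Smad2.

The human evidence is narrow and rests on transcripts under Wnt inhibition, and other labs' results are mixed. Expand only the condition that makes retina in your line and medium.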